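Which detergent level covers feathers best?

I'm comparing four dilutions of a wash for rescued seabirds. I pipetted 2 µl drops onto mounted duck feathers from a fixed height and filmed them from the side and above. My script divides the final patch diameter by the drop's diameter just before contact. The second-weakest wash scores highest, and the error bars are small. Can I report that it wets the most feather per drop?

You need the patch areas before you can say that. Detergent drops can leave a pipette with air inside, and stronger solutions may do so more often. Your script counts that air as part of the drop. For an identical patch, a drop that is one-quarter air scores about 9% low, and one that is half air scores about 21% low. That can push the best wash down the table, and small error bars offer no protection against a systematic bias.

1. Confirm that every comparison uses the same liquid volume and release height, since size and speed can alter the effect of concentration.
2. Outline each settled patch in the top view, at the same delay after landing, and rank the washes by that area, A. This is the step that answers your question.
3. If you want a ratio, calculate Dₗ = (6V/π)^(1/3), which is 1.563 mm for 2 µl, and report √(4A/π)/Dₗ.
4. Look for bubbles in the airborne drops. Film plain water too, and flag any drop whose imaged diameter, D₀, exceeds Dₗ by more than the water drops scatter. Its estimated air fraction is 1 − (Dₗ/D₀)³.
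5. Plot D₀, bubble frequency, A and your old score against concentration. A climbing D₀ beside a sinking score points to the denominator. If the large drops look clear, weigh a batch to see what the pipette really delivers.
6. Rank again using only drops without bubbles, because a bubbly drop can burst as a film and wet extra surface.
7. State how much area each increase in detergent adds, as the benefit may level off.

The bubble evidence is qualitative and comes from one surfactant on one kind of leaf, so let your own frames decide. If D₀ matches Dₗ for every wash, your original score is valid.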